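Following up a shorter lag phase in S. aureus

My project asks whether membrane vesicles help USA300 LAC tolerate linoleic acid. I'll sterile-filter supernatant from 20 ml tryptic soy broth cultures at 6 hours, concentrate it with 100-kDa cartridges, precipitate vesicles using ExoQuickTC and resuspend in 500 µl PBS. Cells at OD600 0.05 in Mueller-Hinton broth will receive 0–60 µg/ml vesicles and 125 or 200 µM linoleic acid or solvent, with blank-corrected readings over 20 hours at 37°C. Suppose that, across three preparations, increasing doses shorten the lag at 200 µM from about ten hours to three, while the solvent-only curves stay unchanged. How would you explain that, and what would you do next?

Optical density reports scattering, so I'd first ask whether vesicles or fatty acid droplets could imitate earlier growth. They could shift the baseline, but hardly produce a full growth curve seven hours early after blank correction. The unchanged solvent curves also argue against simple feeding.

Could residual broth neutralise the linoleic acid? At 200 µM there is about 56 µg/ml to deal with, so a passive binder would need to be present in substantial amounts. Tryptic soy broth is mostly small peptides, sugar and salts, which pass through a 100-kDa membrane and are further depleted when the precipitation supernatant is discarded. Those traces, added to already peptide-rich Mueller-Hinton broth, are unlikely to explain this effect.

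Co-precipitated bacterial proteins or residual ExoQuick polymer are harder to exclude completely. Still, up to 60 µg/ml of vesicles offers a hydrophobic sink comparable in mass to the fatty acid, and even partial binding could greatly shorten the lag near an inhibitory threshold.

My reading is that the vesicles protect the cells, most likely as decoy membranes that lower free linoleic acid. Next I'd purify them by density gradient or size exclusion and check that protection follows the vesicle fractions, including uninoculated broth processed identically as a control. I'd then incubate vesicles with linoleic acid, remove them, and measure the remaining fatty acid and its inhibitory activity against a vesicle-free sample. Early viable counts would show whether the shorter lag reflects less killing or faster recovery.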